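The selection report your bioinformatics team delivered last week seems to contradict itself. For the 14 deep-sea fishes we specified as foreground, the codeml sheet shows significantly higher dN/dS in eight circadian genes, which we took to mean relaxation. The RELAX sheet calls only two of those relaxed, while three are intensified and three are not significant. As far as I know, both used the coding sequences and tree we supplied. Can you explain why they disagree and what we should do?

The two sheets can both be right, because they test different things. The codeml branch model asks whether average dN/dS differs in your foreground, and that average can rise through either weaker purifying selection or more positive selection. RELAX asks whether classes of sites move towards dN/dS of one (relaxation, K below one) or away from it (intensification, K above one). Higher dN/dS alone therefore doesn't establish relaxation.

Going by your description, the two relaxed genes are your best supported cases. The three intensified genes may have a minority of positively selected sites raising the average, although alignment errors produce the same pattern. RELAX also fits one K to all 14 fishes, so one lineage can drive intensification while another is relaxed. The three nonsignificant genes have elevated dN/dS of unresolved cause, quite possibly because there are too few substitutions for the more complex model.

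We suggest proceeding in this order:

1. Have us confirm from the run files that both analyses used identical alignments and branch labels. The same tree can be labelled differently, for example with ancestral branches included in only one foreground. Both sheets should also use the same multiple-testing correction.
2. Inspect the translated alignments, starting with the intensified genes. Clustered changes in one species suggest a frameshift, wrong exon or paralogue, a particular risk with duplicated teleost clock genes. Correct or mask these and rerun both tests.
3. Look at the fitted RELAX rate classes. An enormous dN/dS at under about 1% of sites often signals an error.
4. Repeat RELAX about five times from different starting values, keeping the best likelihood. If similarly good fits put K on both sides of one, call that gene inconclusive.
5. For all eight genes, run RELAX on each major deep-sea lineage against the same reference, leaving the other deep-sea lineages out of both sets. Choose the groups beforehand, correct for the extra tests and compare K. Small groups have little power, so nonsignificant results are inconclusive.
6. Test genes that remain intensified with BUSTED for positive selection, and use aBSREL to locate the branches involved. Dropping each deep-sea lineage in turn will show whether one drives the result.

If the results hold, report elevated dN/dS in eight genes, with evidence of relaxation in two, intensification in three and no resolved shift in selection intensity in three. Where lineages clearly differ in direction, report that gene by lineage instead.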